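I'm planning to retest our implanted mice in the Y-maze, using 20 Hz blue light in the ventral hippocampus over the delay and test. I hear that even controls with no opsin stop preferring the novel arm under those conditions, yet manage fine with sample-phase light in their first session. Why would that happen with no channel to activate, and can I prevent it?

They do fall to chance, and the light is probably responsible, but how it acts is unsettled. Mice need no introduced opsin to see flashes, which might distract them. Light might also warm the tissue or affect it directly in another way. Less likely, a reused novel arm may seem less new even weeks later.

You can separate light from retesting on your own rig. Give opsin-free mice the same maze experience as your cohort, tether them, and run your schedule with the laser on in one group and off in another.

Preference that vanishes only with the laser on points to light. Start by covering the connector and implant, then pilot again, as that addresses flashes and would do nothing for heating. Chance scores in both groups point toward the task, tether or retesting, and you should recheck the light once preference is back.

Don't plan around sample-phase scores, because controls at 50% leave nothing to impair. Go ahead only when lit controls are clearly above 50%, and use their margin for your power calculation.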